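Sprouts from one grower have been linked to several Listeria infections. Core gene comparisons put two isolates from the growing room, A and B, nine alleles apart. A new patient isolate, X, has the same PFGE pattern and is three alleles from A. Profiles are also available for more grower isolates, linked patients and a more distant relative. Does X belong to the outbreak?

Cutoffs and UPGMA group by closeness, which confuses few mutations with shared descent. Suppose members share two changes, A adds one, B adds eight, and X retains the ancestral profile. Then d(A,B) = 1 + 8 = 9, yet outsider X has d(A,X) = 2 + 1 = 3.

Neighbor joining discounts long individual branches by joining the pair minimizing (n − 2)d(i,j) − R(i) − R(j), where n counts isolates and R sums an isolate's distances. Apply it to assembly-based calls, root on the distant relative, and provisionally accept X only within the grower's clade. Confirm with whole-genome MLST or SNPs.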